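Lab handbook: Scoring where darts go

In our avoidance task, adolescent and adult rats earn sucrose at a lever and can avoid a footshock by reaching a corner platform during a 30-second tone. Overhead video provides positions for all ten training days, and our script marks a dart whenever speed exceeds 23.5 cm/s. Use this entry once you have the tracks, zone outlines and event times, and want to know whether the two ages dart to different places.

1. Detect darts, merging fragments less than 0.8 s apart so that one movement counts once. Take counts, speed and duration now, because slower frames added later would distort the kinematics.

2. Extract the track from 1 s before onset to 1 s after offset. This step matters most. Rats accelerate before crossing the threshold and brake before stopping, and 300 ms at threshold speed covers only about 7 cm. A full trip from the lever can therefore look like activity at the platform alone.

3. Label each dart twice, from the bout and from the extended track, as platform, lever, both or neither. Single-zone labels may include neutral floor. Darts that switch to “both” reveal travel that the bout missed.

4. Plot the portions before, during and after each dart in different colors. One second is only a starting value, so check when dart-aligned speed returns to baseline, confirm on video, and repeat with half and double your window.

5. Score equally long non-dart windows matched for rat, cue period and starting zone, because any longer window touches more zones. Flag overlaps with shocks or other darts, which can add unrelated movement.

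6. For each set of labels, fit the multilevel multinomial model log[P(category)/P(neither)] = age × day + rat-specific intercept and day slope. Compare predicted probabilities, because coefficients can mislead when “neither” is rare at one age.

7. Record the order of zone visits before claiming flight to safety, since “both” has no direction. Confirm that chamber and platform sizes match, since geometry also changes labels.

8. Report both analyses. Bouts show where movement is fast, and extended tracks show the route. An age difference found only in bout labels does not establish different destinations. No general size is known for the undercount, so report how many of your labels changed.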